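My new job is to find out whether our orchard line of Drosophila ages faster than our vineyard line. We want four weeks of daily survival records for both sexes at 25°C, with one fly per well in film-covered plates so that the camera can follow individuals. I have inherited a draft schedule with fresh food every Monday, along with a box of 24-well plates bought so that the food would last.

The Monday-only schedule is what most needs changing. One fly won't run out of food, but moist food under film produces condensation, and merging droplets seem to cause accidental deaths. If the orchard line tolerates wet wells poorly, it will look as though it ages faster. The 24-well plates can stay in their box, since extra room doesn't rescue survival and may lower it late in life.

I'll dispense about 170 µL of food per well into 96-well plates, and seal them only once the food is cool and its surface dry. A cross cut above each well will let me aspirate flies in and out without anesthesia.

Everyone moves on Monday, Wednesday and Friday, to the same position on a fresh plate. That makes about eleven transfers instead of three. If I can't manage that, I'll run fewer plates. I'll also use circulating fans and even lighting, since temperature differences could encourage droplets.

Before allowing any longer gap, I'd need a pilot of both lines and both sexes, with replicate plates on weekly and 2–3 day changes beside ordinary vials. It would have to last all four weeks to catch effects on older flies. The most sensitive group would then set the schedule for all.

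At each transfer I'll log droplets and whether the dead are wet or stuck. For each day since transfer, I'll calculate deaths divided by flies alive at the start of that day. If this repeatedly climbs as plates age and drops on replacement, I should suspect the housing. The same goes for a gap between lines that narrows with more frequent changes.

The support for all this is limited to males of a few strains, and water hasn't been isolated as the cause. I won't assume that frequent changes give full lifespans without checking against vials.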